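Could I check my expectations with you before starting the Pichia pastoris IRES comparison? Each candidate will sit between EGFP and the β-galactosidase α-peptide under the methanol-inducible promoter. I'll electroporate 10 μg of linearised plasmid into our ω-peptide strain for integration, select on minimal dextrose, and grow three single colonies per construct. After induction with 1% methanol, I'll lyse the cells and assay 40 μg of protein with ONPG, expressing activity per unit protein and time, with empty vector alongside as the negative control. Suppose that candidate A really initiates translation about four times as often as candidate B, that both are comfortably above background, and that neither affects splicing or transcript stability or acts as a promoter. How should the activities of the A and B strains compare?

My first expectation is about four times as much activity from A. Both constructs make the same α-peptide from equally abundant transcripts, so complemented enzyme should follow initiation rate.

What could upset that is copy number, since each colony is a separate integration event and some will carry tandem copies. A B clone with four copies could look like a single-copy A. But selection on minimal dextrose doesn't favour extra copies, and multicopy clones are usually a small minority, roughly one in ten or fewer. You might get one high outlier, but several would have to fall among the B clones to hide the difference consistently. Such a clone would also give itself away through brighter EGFP, so look at the three values individually alongside their fluorescence.

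The simple expectation holds, then. With ONPG rates taken in the linear range, and ω-peptide in excess as is likely with modest IRES-driven expression, A should give roughly four times B's activity after you subtract the empty vector. The raw ratio will be somewhat smaller.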